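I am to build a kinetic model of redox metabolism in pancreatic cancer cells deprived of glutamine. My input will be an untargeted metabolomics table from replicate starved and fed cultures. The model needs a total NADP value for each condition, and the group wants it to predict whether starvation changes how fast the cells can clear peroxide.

My prediction will inherit whichever NADP direction I enter, and untargeted data can get that backward despite replication. There is just one known case, in cultured cancer cells, with no established cause, so I need ours checked.

I will request fresh starved and fed cultures, rapidly quenched and extracted cold, with NADP+ and NADPH each measured by calibrated, targeted LC-MS. I will compare both assays per cell. If they agree, I can proceed. Otherwise, I will use the targeted values and state the discrepancy, unless unequal recovery could explain them, in which case I will model neither direction as established.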